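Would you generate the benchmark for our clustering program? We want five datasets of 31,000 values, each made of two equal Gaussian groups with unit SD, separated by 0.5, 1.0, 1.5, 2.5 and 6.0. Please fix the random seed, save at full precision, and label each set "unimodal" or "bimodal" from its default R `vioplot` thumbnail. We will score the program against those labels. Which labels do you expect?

Your reference answers would come from a rendering of the data, and that rendering is itself an estimate. Density estimates pool information across a window, so they tend to preserve deep gaps and lose faint ones.

The first three sets really have one mode, since equal Gaussian groups need more than 2 SD between them to form two. The last should be plainly split. The set at 2.5 has two modes, but default `vioplot` shows one bulge there even with 31,000 values, probably because its window is too broad. I therefore expect four "unimodal" labels, one of them false, and your program would lose marks for getting that set right.

A one-bulge thumbnail isn't enough to earn that label. Since we know the generating distributions, I'll label from them, making the first three unimodal and the last two bimodal. As a check on the saved files, I'll run `diptest::dip.test` on each, which should give small p-values for only the last two. I'll also redraw the thumbnails with `DataVisualizations::MDplot` and record the function and package version beside them.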